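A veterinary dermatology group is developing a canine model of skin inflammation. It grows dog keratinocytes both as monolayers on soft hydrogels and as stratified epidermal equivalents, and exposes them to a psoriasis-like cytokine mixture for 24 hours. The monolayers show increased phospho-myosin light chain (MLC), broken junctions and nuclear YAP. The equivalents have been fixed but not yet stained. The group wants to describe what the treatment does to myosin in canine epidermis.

Measure the equivalents against their own untreated controls, allowing for a decrease. The reason follows from what makes up an image.

Mean intensity is I = Σ(aᵢ × sᵢ), where aᵢ is each layer's area fraction and sᵢ its background-subtracted signal. A monolayer has one term, from cells anchored to matrix. Epidermis adds terms from differentiated cells anchored to each other. Inflammation enlarges matrix adhesions in monolayers but weakens junctions and differentiation, so the sums need not move together. Softening the gel supplies none of the missing layers.

In human keratinocyte models, these cytokines can raise monolayer phospho-MLC even on soft substrates while lowering it in tissue by 24 hours. Junction breakdown and nuclear YAP accompany both outcomes and therefore cannot distinguish them.

Stain for phospho-Ser19 and phospho-Thr18/Ser19 MLC, map the untreated layers, and calculate I(treated)/I(control) overall and by layer. Inspect border continuity and confirm IL-8 induction. The human evidence is limited and its mechanism unproven, so establish the canine direction with independent pilot cultures.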